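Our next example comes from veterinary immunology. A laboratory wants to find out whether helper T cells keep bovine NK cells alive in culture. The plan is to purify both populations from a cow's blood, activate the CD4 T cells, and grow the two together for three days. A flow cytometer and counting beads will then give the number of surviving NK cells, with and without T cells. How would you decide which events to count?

Most of you would choose NKp46-positive, CD3-negative events. But consider what happens with human cells. When NK cells are cultured with activated autologous CD4 T cells, a fraction take up CD3 from their partners, and many stain dimly for CD4. Excluding CD3 then discards roughly 5–40% of the NK cells. That is established in human cultures, and in cattle you should treat it as possible.

Notice where the error would fall. Only the wells containing T cells would be undercounted, so a real survival benefit could shrink or even look like harm.

The precaution is cheap: mark the NK cells while they are still on their own. The human recipe is a reasonable starting point, with 5 µM CFSE for 10 minutes at room temperature, followed by a wash. Put labelled cells into both the mixed wells and the NK-only wells. At harvest, record CD3 without rejecting anything for carrying it or CD4. Then count live, CFSE-positive singlets against the beads, including the dimmer cells that have divided.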